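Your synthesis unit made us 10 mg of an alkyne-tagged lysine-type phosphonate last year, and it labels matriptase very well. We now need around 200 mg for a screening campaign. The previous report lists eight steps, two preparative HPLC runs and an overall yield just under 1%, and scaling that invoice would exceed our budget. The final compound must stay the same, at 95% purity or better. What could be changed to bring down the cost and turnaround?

The biggest saving is likely to come from removing the preparative HPLC runs and fixing the worst one or two steps. At the present yield you would need twenty times the material, although the price should not rise twentyfold because much of it is labour.

We would first review the step yields and check for retained intermediates. The usual weak point is the phosphonate-forming condensation, which goes very poorly with Boc- or di-Boc-protected 5-aminopentanal. Phthalimide can instead lose material at deprotection, as hydrazine attacks the aryl esters. If either was used, we would pilot 5-azidopentanal, which condenses well even with an alkynyl carbamate, and release the same amine with polymer-supported triphenylphosphine. Small azides can explode, so batches would stay small. Buying an advanced intermediate, or introducing the alkyne through the carbamate if your compound allows it, could remove two or three steps.

We would then replace any intermediate HPLC with flash chromatography and purify thoroughly at the last protected stage. A clean final deprotection may reach 95% by precipitation alone, with reverse-phase flash or one HPLC run as the fallback. If the original runs separated stereoisomers, that separation may have to stay.

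I suggest commissioning a one- to two-week pilot, followed by a fixed quote. We would match the salt form and isomer ratio and confirm identity and purity by NMR and LC-MS, so please keep some original material for a side-by-side matriptase test.

Do also recheck the quantity. Ten thousand 50 µL wells at 10 µM consume only about 3 mg, so a smaller batch may be ample.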